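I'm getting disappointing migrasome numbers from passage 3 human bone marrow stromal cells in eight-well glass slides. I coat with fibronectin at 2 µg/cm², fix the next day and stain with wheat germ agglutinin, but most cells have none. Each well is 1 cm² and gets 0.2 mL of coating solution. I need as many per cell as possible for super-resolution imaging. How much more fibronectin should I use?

Switch to poly-L-lysine before adding more fibronectin. Use 25 µg/mL, which delivers 5 µg/cm² in your wells. Fibronectin suits crawling, but these cells also generate migrasomes while stationary, as their edges draw inward. Poly-L-lysine tends to give more per cell, probably by gripping the resulting fibres more firmly. Fix at 24 hours and search all around each cell. Support for this ranking is still narrow, so keep some wells on fibronectin at 5 µg/cm² and compare median counts, scoring over 50 cells per coating in each of three independent runs.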